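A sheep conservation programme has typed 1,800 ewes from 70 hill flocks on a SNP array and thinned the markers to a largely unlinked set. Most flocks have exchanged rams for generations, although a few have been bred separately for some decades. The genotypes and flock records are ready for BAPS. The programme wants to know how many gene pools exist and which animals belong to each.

Begin with how the genotypes arise. Each ewe draws her alleles from the frequencies in her gene pool. Brief isolation shifts those frequencies only slightly, so one ewe carries little evidence of a separate pool, while thirty together may carry plenty.

BAPS integrates out the frequencies analytically, giving each partition a log marginal likelihood, logML. It then searches by improving a starting partition, whose fineness is limited by the maximum number of clusters, K. With K = 20, starting clusters average 1,800/20 = 90 ewes, so a small pool probably begins inside a larger group. Moving one member out gains nothing, and the search may never separate them all together. Replicates share this handicap and can agree on too few clusters. With K = 600, starting clusters average three ewes, giving small pools a chance to form.

Now observe that any partition of flocks is also a partition of ewes. For identical animals, loci and likelihood model, it follows that:

best possible individual logML ≥ best flock logML.

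Any individual search that scores lower has therefore missed the optimum. The procedure follows directly.

1. Cluster whole flocks about ten times at K = 30, and call the top score B.
2. Cluster ewes with replicates, and call the top score S. Under a uniform prior, the odds for this partition over the flock partition are exp(S − B).
3. Increase K through, say, 100, 300, 600 and 900, until S ≥ B and S stops rising. Evidence for particular values is thin, so follow the scores.
4. If your version permits, also start an individual search from the best flock partition, which already scores B.
5. Keep the highest scorer and compare membership between routes before estimating admixture. Report every K and the scores at both levels.

The inequality supplies only a lower bound, so passing it does not prove a global optimum. Also check that small clusters are not simply one ram's daughters.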